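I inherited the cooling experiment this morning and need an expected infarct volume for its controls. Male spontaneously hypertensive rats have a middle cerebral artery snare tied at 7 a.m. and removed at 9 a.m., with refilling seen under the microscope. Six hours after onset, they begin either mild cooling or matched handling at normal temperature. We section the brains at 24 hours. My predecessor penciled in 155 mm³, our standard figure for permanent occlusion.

I would raise that estimate by about half if the artery stayed shut for six hours and then reopened, since such late reflow can push infarcts past the permanent size. That finding is tentative and differs between labs, so I would need to pilot it.

Here, though, blood returns at two hours, and only the cooling waits until six. Two-hour release in this model should roughly equal permanent occlusion. I will keep 155 mm³, check it against our first controls, and compare cooled rats with normal-temperature rats released on the same schedule.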